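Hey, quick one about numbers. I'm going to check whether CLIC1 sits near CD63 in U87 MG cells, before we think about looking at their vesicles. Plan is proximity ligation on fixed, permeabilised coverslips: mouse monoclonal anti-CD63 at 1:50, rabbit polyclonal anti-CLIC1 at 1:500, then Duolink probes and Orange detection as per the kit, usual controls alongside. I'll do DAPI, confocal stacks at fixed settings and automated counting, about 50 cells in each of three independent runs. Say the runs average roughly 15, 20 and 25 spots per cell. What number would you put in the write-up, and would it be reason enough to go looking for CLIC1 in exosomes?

The first question is whether counting saturates. Twenty spots, each roughly 0.5–1 µm across, cover about 4–16 µm² of a cell spreading over perhaps 1,000 µm². Some may merge in perinuclear CD63-rich endosomes, but serious undercounting is unlikely if the stacks show discrete dots.

The second is chance proximity. At an illustrative 1 µM, CLIC1 would number about 600 molecules per µm³, or roughly 0.1–0.2 within the assay's 40 nm reach of any given point. With thousands of CD63 molecules and inefficient detection, bystanders could supply some or all of the spots. That limits claims of binding or enrichment, which would need comparison with a similarly abundant cytosolic protein. It does not undermine proximity itself, and CLIC1 near CD63-bearing membranes is well placed to enter vesicles.

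Provided the negative controls are near zero, the write-up should give 20 ± 5 spots per cell (mean ± SD of three independent runs, about 50 cells each), with control counts alongside. This is a relative proximity signal and does not count complexes. It is reason enough to look in exosomes, for example by blotting size-exclusion fractions for CLIC1 and CD63, although only that experiment can show whether CLIC1 is exported with them.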